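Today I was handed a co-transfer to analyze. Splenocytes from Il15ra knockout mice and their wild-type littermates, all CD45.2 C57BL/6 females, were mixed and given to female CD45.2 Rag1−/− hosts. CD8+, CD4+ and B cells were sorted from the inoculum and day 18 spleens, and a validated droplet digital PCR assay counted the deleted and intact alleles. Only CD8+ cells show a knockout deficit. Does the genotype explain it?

I would worry if the competitors were CD45.1, since wild-type CD8+ cells from that background can pull severalfold ahead in these hosts while other lineages stay even. That design needs a matched transfer of two wild-type donors. Here, though, both donors are CD45.2 littermates, identified by the targeted allele itself, so there is no congenic difference to subtract.

I will use input as my reference, calculate log2(output ratio/input ratio) for knockout over wild type, and report each lineage's mean and confidence interval. A CD8+ interval below zero supports a competitive disadvantage due to genotype.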